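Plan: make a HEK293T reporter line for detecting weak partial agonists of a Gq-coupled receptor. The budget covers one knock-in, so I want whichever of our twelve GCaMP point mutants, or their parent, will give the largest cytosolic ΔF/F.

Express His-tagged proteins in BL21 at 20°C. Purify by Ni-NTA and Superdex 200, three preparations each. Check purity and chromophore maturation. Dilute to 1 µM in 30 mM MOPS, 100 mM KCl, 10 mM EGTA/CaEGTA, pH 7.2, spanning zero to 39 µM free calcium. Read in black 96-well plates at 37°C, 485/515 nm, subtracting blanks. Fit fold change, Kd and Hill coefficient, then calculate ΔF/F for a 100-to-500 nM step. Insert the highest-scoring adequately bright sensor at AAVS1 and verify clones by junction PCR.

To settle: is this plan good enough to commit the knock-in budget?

I picture the sensor first in the well, where it has arrived fully folded from a cool bacterial culture and meets only potassium, buffer and clamped calcium. Contaminants and aggregates could distort its response, but gel filtration and the purity checks address those. Nor should it deplete the calcium, since 10 mM EGTA overwhelms 1 µM protein. Reading at 37°C and pH 7.2 is sensible, and scoring a defined step avoids rewarding fold change that occurs only near saturation.

Inside a HEK293T cell, the same molecule must fold at 37°C and then sit among calmodulin-binding proteins in roughly 0.5 to 1 mM free magnesium. Magnesium competes for its EF hands and can shift both apparent affinity and resting fluorescence, yet the titration contains none. If every variant shifted equally, I would not mind. However, point mutations can alter ion selectivity, folding and partner binding differently. Because resting fluorescence is the small denominator of ΔF/F, modest differences could reorder the candidates.

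Then a weak partial agonist arrives. The sensor may see a small rise or brief spikes instead of a sustained 500 nM plateau. A steeply cooperative variant that wins the calculated step could barely respond. Junction PCR would confirm its insertion without revealing any of this, and the budget would already be spent.

I would therefore not commit on the purified-protein ranking alone. I am fairly confident that the risk of choosing the wrong sensor is substantial, although I cannot say which variants would move. My one change is to let a transient comparison of all thirteen constructs in receptor-expressing HEK293T cells decide the winner. I would measure ΔF/F at 37°C during weak receptor stimulation, using a co-expressed red marker to compare cells at similarly low expression, since excess sensor buffers calcium. The knock-in should go to the adequately bright variant that performs best there.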